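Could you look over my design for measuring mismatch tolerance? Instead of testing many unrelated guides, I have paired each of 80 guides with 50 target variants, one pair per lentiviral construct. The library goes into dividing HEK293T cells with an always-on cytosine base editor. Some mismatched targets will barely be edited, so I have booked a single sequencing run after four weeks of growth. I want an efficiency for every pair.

Move your main collections to days 10, 14 and 17, and combine their reads once you have confirmed that editing is steady there. Four weeks may give you less signal. If the editor burdens cells, those with weak activity take over, so the edited fraction can shrink and replicates can diverge from around week three, however many cells you carry.

Run two independent infections at roughly 800 cells per pair, and also freeze pellets on days 3, 6, 21 and 27. For pairs with at least 100 reads in all compared samples, follow average C-to-T conversion at positions 4–8. Correlate the infections at each position, and correlate the days. Keep the consecutive harvests where conversion is near its peak and both comparisons look good. The suggested dates come from just one cell line, so later pellets can stay if they hold steady.

Within each infection, add edited reads across retained days and divide by total reads, per pair and position. Inspect correlations and mean squared differences before merging infections. Finally, since recombination swaps targets, divide by the correctly paired fraction from early joint sequencing of guides and targets.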